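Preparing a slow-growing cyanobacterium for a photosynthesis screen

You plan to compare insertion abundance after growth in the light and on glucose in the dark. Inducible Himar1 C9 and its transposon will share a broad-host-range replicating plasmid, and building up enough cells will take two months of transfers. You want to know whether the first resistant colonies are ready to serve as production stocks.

Test their staying power first. Comparable C9 transformants of a Chlamydia trachomatis strain establish themselves and then die out uninduced, and yours might too.

Transfer several uninduced lines for two months under backbone selection, comparing colony counts with an empty-vector control each time. If only the control prospers, try E137K with promoter and riboswitch regulation. That works in Chlamydia but has yet to be shown elsewhere, so repeat the test. Make your stocks from the most active construct that keeps pace and gains distinct chromosomal insertions when induced.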